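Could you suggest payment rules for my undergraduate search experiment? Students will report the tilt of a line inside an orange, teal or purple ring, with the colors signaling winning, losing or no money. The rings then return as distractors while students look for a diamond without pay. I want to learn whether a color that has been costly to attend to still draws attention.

Charge for getting the losing color right: −10¢ on 80% of correct responses and +10¢ otherwise. Reverse this for the winning color, and pay nothing for neutral. Make all errors and timeouts worth zero, because a larger fine for misses would reward attending. Say only that money can be won or lost, and most students will keep responding.

To even out practice, always show the color with the fewest correct answers. Finally, ask what drove their earnings. Loss capture concentrated among students who mention color would suggest that they spotted it and deliberately held back.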